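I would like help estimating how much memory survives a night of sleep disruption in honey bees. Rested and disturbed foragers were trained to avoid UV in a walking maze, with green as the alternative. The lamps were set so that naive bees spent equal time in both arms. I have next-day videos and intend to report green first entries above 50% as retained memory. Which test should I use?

Establish the baseline first, because bees remembering nothing could still choose green about two thirds of the time. Equalising time tends to dim UV, where bees linger, until it loses first entries. The size may differ in your maze.

Run rested and disturbed controls with the same light exposure but no reinforcement. Within each sleep condition, estimate memory as the trained minus control fraction entering green first, with a confidence interval, and compare those differences. Separately plot arm occupancy each second. For future batches, calibrate on first entry at your test duration.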